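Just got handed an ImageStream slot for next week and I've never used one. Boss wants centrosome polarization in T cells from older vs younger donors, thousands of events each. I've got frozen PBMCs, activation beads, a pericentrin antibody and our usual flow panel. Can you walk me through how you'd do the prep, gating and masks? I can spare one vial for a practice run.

I'd make fixed cell-bead conjugates and score centrosome position relative to the bead. Spend the practice vial on pericentrin titration, single-stain controls, nonactivating beads and a 15 versus 30 minute comparison, and ask the facility to run it before your slot.

Thaw with DNase, rest overnight and isolate untouched T cells, since monocytes eat beads. Stain for viability, CD4, CD8, CD45RA and CCR7, because subsets shift with age, checking your fluorophores against the instrument. Mix a million cells 1:1 with beads, spin briefly and incubate at 37°C. Fix in 2% formaldehyde for 15 minutes, permeabilize with 0.1% Triton, and stain pericentrin and DNA. Avoid anti-mouse secondaries here, which bind the beads and panel antibodies. Resuspend gently in 50 µl.

T cells can engulf beads too, which may mimic polarization. At both practice times, stain a panel-free aliquot with fluorescent anti-mouse IgG before permeabilizing, so only exposed beads label. If many are enclosed or deeply wrapped, switch to microscopy on antibody-coated glass.

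Acquire at 60x on low speed, avoiding saturation, and collect compensation controls with brightfield and side scatter off. In IDEAS, gate focused events by Gradient RMS, then live cells with one nucleus, one bead clearly outside the cell outline and one sharp centrosome. A standard singlet gate would discard your conjugates.

Mask the cell on surface stain, the bead on autofluorescence and the centrosome with a Spot mask, excluding the bead. Divide centrosome-to-bead distance by cell-center-to-bead distance, so lower means more polarized. Time the practice acquisition, mix ages within each batch, and treat donors as your replicates.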